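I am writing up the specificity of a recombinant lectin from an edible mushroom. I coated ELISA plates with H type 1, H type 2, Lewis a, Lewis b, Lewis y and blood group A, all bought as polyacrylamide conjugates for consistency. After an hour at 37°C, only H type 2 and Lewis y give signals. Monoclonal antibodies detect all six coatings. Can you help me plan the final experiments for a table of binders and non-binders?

A protein can bind a glycan on one carrier and show nothing with the same glycan on another. Products differ in spacer, core sugars, density and adsorption, and your antibodies may tolerate a presentation that your lectin cannot use. Your four blanks are therefore unresolved for now.

1. Obtain all six glycans on human serum albumin as well as polyacrylamide, together with both unglycosylated carriers. This is the most valuable addition. Flag anything sold in only one form.
2. Write down each product's complete structure, spacer and loading. Choose versions that include the precursor chain when you can, since a minimal epitope may be insufficient.
3. Coat the two forms in adjacent wells at about 10 µg/ml, confirm coating and apply a lectin dilution series. Subtract the appropriate carrier control, and make comparisons between glycans only on the same carrier.
4. Do this at both 37°C and 4°C, because cooling can reveal weak interactions.
5. Test phenotyped secretor and nonsecretor saliva, or glycosyltransferase-transfected cells with empty-vector controls. Both contain many glycans, so agreement supports an assignment without proving it.
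6. Verify each hit by preincubating the lectin with soluble conjugate, initially near 400 µg/ml, using a non-binding conjugate for comparison. You could instead remove the key sugar enzymatically and confirm its loss, but blood group A can protect the underlying H fucose from fucosidase.

In your table, count a reproducible, specific signal on either carrier as binding, and give the carrier and temperature. Where the forms disagree, print both results and describe the binding as presentation-dependent. Write "no detectable binding" only after both fail at both temperatures with functioning controls. A negative remains unresolved if it rests on one carrier or natural material contradicts it.

The direct evidence behind this precaution is slight. It establishes that a ligand can be missed, but neither how commonly nor that albumin is superior. Your paired plates will show whether it affects this lectin.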